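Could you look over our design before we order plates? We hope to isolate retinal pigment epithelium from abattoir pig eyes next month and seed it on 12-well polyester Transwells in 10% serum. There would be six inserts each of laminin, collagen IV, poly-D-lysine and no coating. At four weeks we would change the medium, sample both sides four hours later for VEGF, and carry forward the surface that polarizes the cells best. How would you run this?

Each VEGF reading reflects what the cells release into a chamber, less whatever is bound or cleared before you sample. That balance need not track membrane polarity. In four-week cultures like yours, it comes out about level on laminin and apically weighted on poly-D-lysine, although bestrophin-1 (BEST1) is basolateral on both. Uncoated inserts can thus appear best. Binding to the coating is one possible explanation, as is a true shift in secretion.

I would run it this way.

1. Add a laminin group (20 µg/mL, 100 µL/cm²) that goes from 10% to 5% serum after three days. Expect resistance to roughly triple, and add spares because about a fifth won't reach confluence.
2. On day 28, record resistance, morphology and VEGF amounts per chamber.
3. Before eliminating anything, image BEST1 in 10 µm cryosections at 63×, especially in the 5% group, where its location needs confirming. Basolateral intensity/area divided by apical intensity/area should exceed one.

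If its staining, barrier and appearance hold up, carry forward reduced-serum laminin, even with level VEGF.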